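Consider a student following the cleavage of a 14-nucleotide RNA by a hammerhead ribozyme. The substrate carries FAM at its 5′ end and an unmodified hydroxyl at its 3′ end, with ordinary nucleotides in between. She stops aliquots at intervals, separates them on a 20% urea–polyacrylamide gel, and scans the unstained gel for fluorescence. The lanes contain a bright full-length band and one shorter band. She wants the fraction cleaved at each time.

Subtract the background and calculate P/(P + S), where P and S are the product and substrate intensities.

More care is needed when a substrate also carries BHQ1. That quencher can lose most of its effect during denaturing electrophoresis, probably through chemical modification, so corrections based on solution quenching or FRET distances can greatly underestimate cleavage. Relative brightness must then be measured in the gel.

This RNA, however, carries FAM alone. Each visible molecule has one fluorophore and no quencher, so both bands are about equally bright per mole, and the ordinary ratio applies.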